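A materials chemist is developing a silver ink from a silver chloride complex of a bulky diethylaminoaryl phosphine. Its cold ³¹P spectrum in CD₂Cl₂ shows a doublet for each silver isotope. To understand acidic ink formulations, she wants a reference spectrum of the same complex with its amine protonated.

The doublets require a persistent Ag–P bond. Silver is labile, so triflic acid can precipitate AgCl and protonate phosphorus, erasing them. Extra chloride apparently keeps silver bound as an ammonium dichloroargentate zwitterion. Therefore, add one equivalent of HCl at dry ice temperature and acquire at −70 °C. Broad lines can hide splitting, so warm a featureless signal to −60 °C, then −50 °C, stopping there to avoid decomposition. A doublet surviving proton decoupling indicates retained silver. The evidence covers one ligand, so check stability with repeat spectra.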